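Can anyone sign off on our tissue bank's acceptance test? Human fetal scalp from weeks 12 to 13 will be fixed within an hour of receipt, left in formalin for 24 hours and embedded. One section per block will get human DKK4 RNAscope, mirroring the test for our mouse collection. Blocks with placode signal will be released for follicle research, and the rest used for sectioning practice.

You are carrying a pass criterion from one species to another. A quality test works only if good specimens reliably contain its target, and similar-looking tissues can differ sharply in a given gene. Where the target is naturally scarce, good material fails along with bad.

Expect this test to reject essentially your whole collection. DKK4 is plentiful in mouse placodes but at background in uncultured human fetal skin. This is an unexplained peculiarity, as other WNT targets are expressed, and RT-PCR may even find traces of DKK4 itself. You would probably blame fixation and give up irreplaceable blocks.

Base acceptance on EDAR, FGF20 or SHH, whose signal demonstrates both placodes and preserved RNA, and tell users that a DKK4 blank is expected. For anyone who needs to verify that probe, make a control block from fresh human skin cultured for about 20 hours with 250 ng/mL WNT3A and 500 ng/mL RSPO2. Embed a vehicle-treated piece beside it, expecting clear signal in the first and weak signal in the second. Release EDAR-positive native blocks regardless of their DKK4 result.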